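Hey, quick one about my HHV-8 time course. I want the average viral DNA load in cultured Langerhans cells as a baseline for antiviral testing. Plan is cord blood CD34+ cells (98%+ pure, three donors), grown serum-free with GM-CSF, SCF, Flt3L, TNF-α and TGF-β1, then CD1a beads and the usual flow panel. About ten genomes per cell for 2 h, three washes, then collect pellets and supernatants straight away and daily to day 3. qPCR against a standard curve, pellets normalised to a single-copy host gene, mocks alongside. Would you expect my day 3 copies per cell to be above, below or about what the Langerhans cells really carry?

Your pellet reports an average over everything the CD1a beads recover, so the first question is whether other cells could supply much of the DNA. Dermal-type dendritic cells can express CD1a and take up HHV-8 through DC-SIGN. However, serum-free culture with TGF-β1 and no IL-4 strongly favours Langerhans differentiation and gives little DC-SIGN expression. As a rough illustration, a 5% contaminant would need about twenty times the Langerhans cell load to double your result. That is unlikely here, and langerin and DC-SIGN staining in your flow panel would reveal a sizeable stray population.

Leftover inoculum is the other candidate, since qPCR also counts virions stuck to the surface. Three washes remove most free virus, and three days allow much of the bound material to be internalised or shed. It matters most in your immediate sample, which also shows how much input was retained. Internalised input genomes are part of what the cells carry, although they needn't have replicated. Normalising to the host gene handles differences in cell number and most extraction loss.

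I'd expect your day 3 value to be about the true average load of the Langerhans cells. Calculate it as viral copies divided by half the host gene copies, and go ahead as planned. The change from time zero in pellets and supernatants will indicate how much net replication there is for an antiviral to suppress.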